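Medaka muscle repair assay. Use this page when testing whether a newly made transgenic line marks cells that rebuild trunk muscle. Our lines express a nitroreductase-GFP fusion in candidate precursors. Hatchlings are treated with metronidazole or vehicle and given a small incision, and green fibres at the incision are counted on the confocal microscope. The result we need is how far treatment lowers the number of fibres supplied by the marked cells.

1. Include cut and uncut myotomes in both groups. In zebrafish, ablation plus injury can label existing fibres without fusion, probably through uptake of mCherry from dead cells. This is unconfirmed for medaka and GFP, and these four conditions let you check.

2. Collect stacks at constant settings before cutting, a few hours later and daily for about three days. A single image cannot show where label came from.

3. Set aside fibres that were green beforehand, because their label predates repair.

4. Exclude, as probable uptake, fibres that brighten within hours, only at treated cuts, and then fade. Keeping them makes ablation look weaker, and neither control alone reveals them.

5. Count only lasting new label. Take the window from vehicle fish, because healing time varies with wound size.

6. Film doubtful cases every ten minutes. Real fusion shows a mononucleate cell merging as its label spreads.

7. Measure survival from intact precursors, ignoring fast, debris-laden phagocytes, and check an independent reporter for unlabelled survivors. List all exclusions so that others can audit the count.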